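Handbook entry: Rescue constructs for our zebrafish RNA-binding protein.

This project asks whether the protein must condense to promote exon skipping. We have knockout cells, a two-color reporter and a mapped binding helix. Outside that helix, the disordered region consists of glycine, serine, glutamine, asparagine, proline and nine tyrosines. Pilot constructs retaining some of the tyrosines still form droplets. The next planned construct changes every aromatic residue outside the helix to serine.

Tyrosine is the only aromatic type here. Blanket replacement misleads when it also removes a rarer type with another job, such as the tryptophans beside TDP43's helix, which support splicing while phenylalanines drive condensation. This region has no types to separate, so proceed as planned.

1. Change all nine tyrosines to serine, because partial replacement leaves droplets.
2. Verify loss of condensation at matched concentrations, because dilution also dissolves droplets.
3. Compare skipping with wild type at equal expression, because dose affects rescue. Retained activity argues against a requirement, while failure alone remains ambiguous.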